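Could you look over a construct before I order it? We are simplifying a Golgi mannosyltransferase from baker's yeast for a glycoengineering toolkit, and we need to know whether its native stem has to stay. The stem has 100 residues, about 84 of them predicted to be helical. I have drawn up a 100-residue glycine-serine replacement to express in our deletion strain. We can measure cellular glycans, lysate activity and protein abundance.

Those 84 helical residues are what catch my eye. They span only about as much as 36 fully extended ones, so your replacement has nearly double the native reach. An oversized linker can depress activity even when the sequence is dispensable, and a very short one can do the same.

First, estimate an intermediate size as (1.5 × helical residues ÷ 3.5) + nonhelical residues, which gives you 52. Order that as your main candidate, together with a 5-residue version and your current design. Evidence for this starting point is thin, and your own series will show whether it holds in yeast.

Next, put all three and wild type into the deletion strain. Measure glycans and divide lysate activity by abundance, counting any cleaved forms likely to contain the whole catalytic domain.

Then base your decision on the most successful linker. If it rescues fully, activity does not require the native stem under those conditions, however badly the others do. If it falls short, try neighboring lengths. Before adopting it, run a cycloheximide chase, since an active replacement can still be degraded much faster.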